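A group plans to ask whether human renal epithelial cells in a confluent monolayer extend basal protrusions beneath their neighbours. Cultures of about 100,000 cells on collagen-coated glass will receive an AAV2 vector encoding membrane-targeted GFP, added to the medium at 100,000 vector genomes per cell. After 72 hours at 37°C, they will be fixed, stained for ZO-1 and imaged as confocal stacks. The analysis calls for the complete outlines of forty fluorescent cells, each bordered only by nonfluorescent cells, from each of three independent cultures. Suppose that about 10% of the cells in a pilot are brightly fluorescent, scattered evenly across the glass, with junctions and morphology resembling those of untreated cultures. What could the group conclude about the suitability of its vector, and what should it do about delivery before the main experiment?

Is 10% too low? It would be for changing the behaviour of a whole monolayer, but I need to see one cell's membrane against dark neighbours. If adjacent cells were both fluorescent, a protrusion from one would be hard to distinguish from the basal membrane of the other.

Will there be enough isolated cells? Assuming six neighbours and independent labelling, the chance that all six are dark is 0.9 to the sixth power, about 0.53. Each culture then offers roughly 100,000 × 0.1 × 0.53 = 5,300 candidates, against the forty required. Even if only one in twenty could be traced, I would have 5,300/20 = 265. Clustering could undermine this estimate, but the pilot's labelled cells are evenly scattered.

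Would better delivery help? At 50% labelling, the yield would be 100,000 × 0.5 × 0.5 to the sixth power, or about 780 candidates. A much more efficient vector would make the search harder.

Could the vector be damaging the cells or picking out unusual ones? Normal junctions and morphology argue against gross damage. Preferential transduction of a subpopulation remains possible, and the pilot cannot exclude it, but that would mainly limit estimates of how common protrusions are. It would not erase a clear demonstration that they occur.

Might apparently dark neighbours be faintly labelled? Some might, since expression varies between cells. With such a surplus of candidates, however, I can afford to reject any with doubtful surroundings. The bright membrane label should reveal thin extensions, and the ZO-1 stain provides the apical boundary against which to compare the basal outline in the same stack.

What would I do, then? I would conclude that the vector suits this experiment and proceed with the same dose, delivery and 72-hour interval in the three independent cultures. I am highly confident that each will supply forty usable cells, although whether those cells have protrusions remains open. My one precaution would be to choose cells by their isolation at the junctional level before inspecting their basal shapes, so that striking examples are not favoured.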